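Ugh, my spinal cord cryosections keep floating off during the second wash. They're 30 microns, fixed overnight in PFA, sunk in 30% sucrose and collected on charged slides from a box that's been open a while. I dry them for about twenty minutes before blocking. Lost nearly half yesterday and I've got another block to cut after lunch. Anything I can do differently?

Most likely they aren't dry enough, as twenty minutes is short for 30 micron sections. This afternoon, use a fresh box of charged slides, since old ones lose their grip, and dry the sections for an hour or two at room temperature plus 30 minutes at 37 °C. Overnight at room temperature is even better if your antigen tolerates it.

A few handling changes will also help:

- Collect onto room temperature slides and warm the back with a finger so each section melts flat. Folds and trapped bubbles are where lifting starts.
- Wash without shaking, lowering slides gently into a jar or pipetting beside the tissue. Keep Triton to the blocking and antibody steps.
- If they still lift, fix the dried slides in 4% PFA for ten minutes, then rinse before blocking.

To see which change matters, put a few spare sections on old and new slides, dry them equally and run them through the washes. If only the old slides shed, retire that box.

If the block is precious, I'd stain free floating, which works very well for fixed cord at this thickness. Collect into PBS in a 24 well plate, move the sections with a fine brush and mount them at the end. Spares keep in cryoprotectant at minus 20 °C.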